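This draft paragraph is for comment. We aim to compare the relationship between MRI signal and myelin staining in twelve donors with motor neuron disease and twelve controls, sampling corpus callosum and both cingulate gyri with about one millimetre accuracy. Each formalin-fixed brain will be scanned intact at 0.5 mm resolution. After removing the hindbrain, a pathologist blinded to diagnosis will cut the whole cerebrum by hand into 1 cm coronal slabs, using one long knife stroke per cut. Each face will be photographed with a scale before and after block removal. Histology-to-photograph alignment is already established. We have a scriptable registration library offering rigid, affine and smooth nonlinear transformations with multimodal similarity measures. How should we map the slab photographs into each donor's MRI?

The natural approach is to find each photograph's plane in the MRI and refine it with a smooth warp, so let's see whether the tissue would allow that. Fixation shrinkage hardly matters, since you scan after fixing. Block removal distorts the face, but you have the earlier photograph. The single stroke avoids sawing ridges, although it still drags and compresses the brain, so a flat cut may correspond to a curved surface in the scan. A smooth deformation can handle that, provided it can move out of plane.

But what is the knife pushing on? With the hindbrain gone, you have two heavy hemispheres joined mainly by the corpus callosum. They can splay, rotate and slide past each other, so one stroke could cross the left and right sides at levels a few millimetres apart in MRI coordinates. They can shift again when the slab is laid down, and beyond the ends of the callosum they are separate pieces altogether.

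Would a smooth warp absorb that too? I doubt it. Your two cingulate gyri are neighbours in the photograph, but the fissure separates them mechanically, so the true mapping can jump between them. A smooth field would spread that jump into both gyri, putting the error exactly where you sample while the overall match still looked good. Loosening the smoothness would invite false matches elsewhere. Blinding wouldn't rescue you either, since atrophied brains might move differently. I can't tell how large the slip will be, but exceeding a millimetre seems quite likely.

So I would mask the hemispheres separately in both the photographs and the MRI, and register each side independently. Initialise from slab order, fit rigid and then affine transformations, and finish with a gentle warp that includes out-of-plane bending. Map each cingulate block through its own hemisphere's fit. The callosum really is continuous, so give it a local fit across the midline, initialised from the two sides. On the first brain, confirm millimetre accuracy using nearby landmarks withheld from fitting, such as small vessels, before cutting the rest.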